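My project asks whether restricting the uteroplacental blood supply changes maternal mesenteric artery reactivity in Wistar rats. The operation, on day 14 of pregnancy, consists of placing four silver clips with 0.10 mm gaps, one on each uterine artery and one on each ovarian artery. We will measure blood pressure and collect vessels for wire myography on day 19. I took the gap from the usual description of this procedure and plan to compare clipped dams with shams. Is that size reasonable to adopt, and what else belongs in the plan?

That size is reasonable, and you can adopt it as planned. Borrowed gaps cause trouble when a 0.20–0.23 mm clip goes on the aorta and is assumed to reduce its flow moderately, although it almost shuts the vessel at first. All four of your clips sit on uterine and ovarian arteries. Aortic flow is preserved, so there is no aortic gap to calibrate.

Before surgery, confirm the 0.10 mm openings with a gauge and sterilize the clips. Allocate dams randomly to the two groups, and spread both groups across operating days. Decide in advance how you will treat dams that lose the entire litter, and allow for them in your numbers, because fetal loss is high with this procedure.

On day 14, anesthetize each dam, provide analgesia and keep her warm. Count the implantation sites, then clip both uterine and both ovarian arteries. Each horn is supplied by a loop fed from two ends, so check that all four clips are seated. In shams, expose the same vessels for a similar time. During recovery, follow weight, wound healing, movement and signs of pain daily.

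On day 19, measure arterial pressure under identical conditions in both groups. You can expect a rise broadly like that of the conventional operation. At tissue collection, confirm that the clips stayed in place, count live fetuses and resorptions, and record fetal and placental weights. Neither growth restriction nor proteinuria is guaranteed, so claim them only if you measure them.

For myography, take the same branch order of mesenteric artery from every animal, normalize resting tension consistently, and check viability before running concentration–response curves. Keep the operator blind to group. Average replicate rings within each dam, then compare maximum response and sensitivity between groups, with confidence intervals. Report the clip sites and gap along with those results.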